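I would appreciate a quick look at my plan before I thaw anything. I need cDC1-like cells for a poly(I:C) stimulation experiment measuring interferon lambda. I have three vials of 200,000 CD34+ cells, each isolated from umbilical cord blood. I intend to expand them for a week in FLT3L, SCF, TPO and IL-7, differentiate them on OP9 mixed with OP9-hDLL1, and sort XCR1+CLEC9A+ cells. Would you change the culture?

Cytokine expansion followed by OP9/OP9-hDLL1 is the standard route, and its weakness appears with non-mobilized adult blood, whose progenitors may barely grow at either stage. Those cells can benefit from direct plating on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1, although results vary between labs and need local checking. Yours come from cord blood, for which the standard route was developed. Go ahead with the expansion and OP9 feeders as planned, and count your gated cells from the first vial before thawing the others.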